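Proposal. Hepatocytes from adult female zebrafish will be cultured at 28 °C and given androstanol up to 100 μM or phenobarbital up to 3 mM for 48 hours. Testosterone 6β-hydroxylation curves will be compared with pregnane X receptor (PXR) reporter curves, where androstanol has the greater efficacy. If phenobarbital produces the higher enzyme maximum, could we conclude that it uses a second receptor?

Review. This inference attributes a difference between two cell systems entirely to receptors. Yet response heights can change with the receptor unchanged, for instance when one system consumes a ligand. Your hepatocytes may metabolise the steroid androstanol, an untested possibility that would make phenobarbital look exceptional and send you after a receptor you don't need.

You should expect this reversal. Millimolar phenobarbital yields about double androstanol's activity, although fish lack the constitutive androstane receptor. Reporters can misrank these maxima while still roughly predicting the effective concentrations.

Base the argument on potency instead. Fit Hill curves and compare half-maximal concentrations across assays, expecting about 0.9 mM for phenobarbital and 20 μM for androstanol in hepatocytes. Agreement would provisionally support PXR for both. Before interpreting the heights, measure the androstanol left in the medium.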